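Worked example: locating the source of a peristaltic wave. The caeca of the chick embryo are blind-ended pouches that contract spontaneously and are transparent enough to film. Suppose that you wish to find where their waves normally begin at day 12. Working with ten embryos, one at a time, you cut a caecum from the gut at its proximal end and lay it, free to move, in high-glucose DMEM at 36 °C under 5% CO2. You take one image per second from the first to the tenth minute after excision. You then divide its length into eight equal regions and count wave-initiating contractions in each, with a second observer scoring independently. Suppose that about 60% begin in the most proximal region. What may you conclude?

It is tempting to conclude that the proximal region is the normal pacemaker, since it starts about 60% of waves when an even distribution would give it 12.5%.

However, that region also contains the cut, made only minutes earlier. Cutting depolarises damaged cells, releases ATP and potassium, and disturbs electrical coupling, all of which can make a wound edge initiate contractions. Excision also removes any input from the adjoining gut. The blind distal tip has suffered no equivalent injury, and your whole recording falls in the period when wound effects should be strongest. Ten embryos and two observers make the count reliable, but every specimen has its wound in the same place.

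You may conclude only that waves in freshly excised caeca start mostly near the cut end. To locate their normal origin, film caeca still attached to the gut, with any cuts far away. You can also follow explants through several hours of recovery, and cut others more distally to see whether initiation moves to the new edge.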